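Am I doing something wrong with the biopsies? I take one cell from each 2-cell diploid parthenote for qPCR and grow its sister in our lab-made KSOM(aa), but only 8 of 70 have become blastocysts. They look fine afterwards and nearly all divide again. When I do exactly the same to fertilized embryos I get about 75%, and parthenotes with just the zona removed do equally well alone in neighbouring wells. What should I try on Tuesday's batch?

Your biopsies are probably fine, since the cells survive and divide and fertilized halves reach 75%. I'd suspect the medium first. Lab-made KSOM(aa) can support whole parthenotes and fertilized halves yet fail parthenote halves, so neither control clears it. The reason is unknown and it may vary between labs, so test it directly. Less likely, your parthenotes are unusually sensitive to separation, or are at a different point in the cell cycle when you biopsy them.

On Tuesday I'd do the following, giving the first test priority:

1. Divide one batch between your KSOM(aa) and a commercial single-step human IVF medium, about 25 halves each, with your usual controls. Start with SAGE 1-Step, or use G-TL, Global, CSC or GM501 if one is to hand. Grow each in 75 µl in a round-bottomed 96-well plate, without oil, for 72 hours at 37°C in 6% CO₂.
2. Check the starting material. Use only eggs that showed two pronuclei and no second polar body, since haploids develop poorly. Biopsy at a consistent interval within five hours of cleavage, which also matters for qPCR because the genome is activating at this stage.
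3. With spare embryos, separate 15 to 20 and put the sisters straight back together. Failure points to the separation, in which case shorten any calcium-free step and use a wider pipette.
4. Split others and grow both sisters separately in KSOM(aa). If they do much better than your usual biopsied group, look at delays during sampling or whether you tend to take the larger cell.
5. Score daily and allow an extra 24 hours, recording whether they stop before compaction or fail to cavitate.

If the new medium works, use it for your fertilized group too, and plan numbers from the parthenote halves' own yield. If both media fail, try microwells in small drops under oil and 5% oxygen. If you activate with ethanol, also try 10 mM strontium in calcium-free medium with 5 µg/ml cytochalasin B for four to six hours. Failing that, taking one cell at the 4-cell or 8-cell stage should give more blastocysts, provided your question allows it.

Keep the lysates from embryos whose remaining half failed. Analysing only the 11% that succeed would bias your qPCR, and comparing the two groups could be informative, though failure may reflect the medium more than the embryo's potential.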